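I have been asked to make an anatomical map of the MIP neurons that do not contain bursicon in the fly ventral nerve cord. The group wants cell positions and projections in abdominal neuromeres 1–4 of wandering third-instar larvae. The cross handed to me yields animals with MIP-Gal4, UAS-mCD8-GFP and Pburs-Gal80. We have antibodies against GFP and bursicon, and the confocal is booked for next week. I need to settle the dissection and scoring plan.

My map will be whatever stays green, so I need the bursicon cells to go dark. Is there a reason to doubt that they will?

A Gal80 chosen because its name matches the unwanted cells can fall short when it supplies too little repressor for the driver. Had I been given CCAP-Gal80, I would expect leftover MIP-Gal4 activity in these very segments, and I could end up tracing cells that I meant to remove. I would then look for a Gal80 made from another gene expressed in them.

But my cross uses Pburs-Gal80. That line suppresses MIP-Gal4 reporter expression in the bursicon neurons of neuromeres 1–4 in wandering larvae, which matches my driver, segments, stage and readout. The line named for my marker is already the suitable one. Its lack of coverage in the CCAP/MIP cells of neuromeres 8–9 has no bearing on this map. I will use the cross as supplied.

1. I will collect wandering larvae of the full genotype, along with driver-plus-reporter larvae raised under the same conditions to show the complete pattern.
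2. I will dissect and fix the nervous systems, then stain both groups together for GFP and bursicon.
3. I will take stacks through the full depth of neuromeres 1–4, keeping the microscope settings constant.
4. I will record each cell body's segment, side and staining. The excluded cells should be bursicon-positive and GFP-negative, which also makes them handy landmarks.
5. I will trace the GFP-positive cells and note which ones recur across preparations, marking any processes that I cannot assign to a cell body.

The legend will describe them as bursicon-negative MIP-Gal4 neurons at the wandering stage. I do not need to order another stock, and the confocal booking can stand.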